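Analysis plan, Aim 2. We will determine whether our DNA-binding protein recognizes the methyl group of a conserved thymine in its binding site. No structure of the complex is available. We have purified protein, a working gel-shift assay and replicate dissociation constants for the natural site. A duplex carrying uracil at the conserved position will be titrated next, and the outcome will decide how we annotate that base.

The customary analysis reads an unchanged uracil Kd as an unused methyl. However, a complex deprived of that methyl may rearrange and recover the lost energy. Evidence for such compensation is limited and indirect, so we will check our own complex before accepting a negative result.

We will measure replicate affinities for T:A, U:A, C:G and 5-methyl-C:G duplexes of about 60 base pairs. We will judge RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] against replicate error, taking RT as 0.59 kcal/mol at 25 °C. The thymine, uracil and methylcytosine duplexes will be footprinted with DNase I, both free and saturated with protein.

Rescue by methylcytosine with a normal footprint will support recognition whatever uracil shows, without proving physical contact. A uracil cleavage change seen only with protein will mean that its Kd describes a different complex. If neither pair differs, binding stays specific and footprints match, we will call an important contact unlikely. If both cytosine duplexes lose specific binding, we will record that comparison as inconclusive.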